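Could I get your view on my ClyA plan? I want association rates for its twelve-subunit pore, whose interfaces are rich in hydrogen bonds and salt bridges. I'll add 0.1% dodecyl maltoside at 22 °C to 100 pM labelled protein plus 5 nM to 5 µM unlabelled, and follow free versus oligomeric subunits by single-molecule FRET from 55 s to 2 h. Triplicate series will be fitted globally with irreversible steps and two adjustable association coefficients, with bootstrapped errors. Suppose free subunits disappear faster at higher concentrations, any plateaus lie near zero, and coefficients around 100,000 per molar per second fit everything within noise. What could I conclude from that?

The assumption to examine first is irreversibility, since hydrogen bonds and salt bridges can break and early oligomers have fewer contacts than a closed ring. At 5 nM, your coefficient gives an association rate of roughly 5 × 10⁻⁴ per second, or a timescale of about half an hour. Dissociation fast enough to compete should leave a substantial free fraction at the low concentrations, with plateaus that rise on dilution. Plateaus near zero, together with a fit within noise over a thousandfold concentration range, argue against that. Slow dissociation remains possible, but it is unlikely to shift your coefficients much.

The other question is whether you are timing association or the preceding conformational change. At 5 µM, the association timescale is roughly two seconds, well inside your dead time, so those curves will mainly reflect how quickly subunits become competent to assemble. At 5 to 100 nM, however, it is roughly 2,000 to 100 seconds, comfortably within your window. A purely unimolecular change would not accelerate with added protein, so the concentration dependence shows that the series contains real association information. The conformational step simply needs to be represented in the fit.

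You could conclude that, in this detergent at 22 °C, subunit incorporation is adequately described by effectively irreversible association with coefficients around 10⁵ per molar per second, and that the data give no reason to add dissociation terms. Report these as effective coefficients for your model. Because the signal separates free from oligomeric subunits, it does not establish a unique route to the twelve-subunit pore or measure each later joining step individually.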